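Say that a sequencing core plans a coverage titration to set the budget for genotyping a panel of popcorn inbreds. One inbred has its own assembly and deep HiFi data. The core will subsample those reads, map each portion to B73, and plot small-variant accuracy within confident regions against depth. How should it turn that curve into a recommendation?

A hasty recommendation would blame poor precision on too few reads. In maize mapped to another line, more than half the SNV calls can be false, and added coverage can make matters worse.

Consider how the reads arise. Sequencing samples the whole popcorn genome, including stretches with no one-to-one equivalent in B73. Reads from those stretches align inside confident regions, sometimes with mapping quality 60, and their mismatches become calls. Deeper sequencing supplies more of these reads too. A mask governs only the positions scored, so isolating their contribution requires varying read origin while holding the pipeline fixed.

1. Derive truth from the popcorn assembly using dipcall with asm5. Retain one-to-one regions and check the variants against read k-mers with Merfin.
2. Produce reads of known origin from that assembly. Run PBSim3 with 12 kb mean templates and ten passes, then ccs, at about 10-fold and 30-fold.
3. For each read, calculate f, the fraction of its bases originating in one-to-one regions. Copy reads with f > 0.5 into a filtered set.
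4. Align the full and filtered sets to the entire reference. Make minimap2 with pbmm2 parameters the baseline, and run Winnowmap2 alongside it. The latter's parity in diploid humans gives way to lower F1 in plants when minimap2 built the truth.
5. Run GATK HaplotypeCaller as diploid. Discard calls with quality by depth under 2, or under 5 for single-base indels.
6. Evaluate one chromosome with RTG vcfeval, separately for SNVs and indels. Record precision P, recall R and F1 = 2PR/(P+R). Expect filtered recall to remain short of the usual diploid level.

The deciding quantity is the change in P at each depth. If filtering leaves P low, investigate truth errors, dosage and indel artifacts. If the aligners still differ, review settings and possible truth-set bias. If P recovers, misplaced reads are the limitation. In that case, try the as yet untested options of a closer reference or stricter mask, and redraw the curve before buying more coverage.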